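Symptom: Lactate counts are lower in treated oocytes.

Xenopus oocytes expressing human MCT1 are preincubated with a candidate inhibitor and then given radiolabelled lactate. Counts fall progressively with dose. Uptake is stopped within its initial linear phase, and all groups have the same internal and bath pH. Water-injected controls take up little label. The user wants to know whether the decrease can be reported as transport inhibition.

Likely cause: The compound is inhibiting transport, as it appears to be.

Lactate flux becomes a poor guide to transporter activity when cells make their own lactate over hours. It can then accumulate and drive export back up, or a fall in cytoplasmic pH can slow its production. The balance differs between cell lines and needs checking in each. Here, however, lactate comes from the bath and uptake is measured at its initial rate under matched pH. The experimenter sets the driving force, so counts track permeability.

Action: Analyse the data in the ordinary way.

1. Subtract the counts in water-injected oocytes at each dose.
2. Convert the remainder to uptake per minute using the specific activity and incubation time.
3. Divide each rate by the vehicle rate from the same oocyte batch.
4. Fit an inhibition curve and report the IC50, along with lactate concentration, pH and preincubation time.

No overnight output measurement is needed to support this claim, which concerns transport through MCT1.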